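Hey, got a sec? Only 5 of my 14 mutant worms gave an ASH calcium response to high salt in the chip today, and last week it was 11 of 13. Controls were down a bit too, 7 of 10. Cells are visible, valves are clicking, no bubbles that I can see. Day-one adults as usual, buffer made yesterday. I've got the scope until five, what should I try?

I'd remake the buffer and salt solution first, or use last week's if any remain. Yesterday's batch is the obvious change, and a weaker salt step could hit a marginal mutant harder. That said, 7 of 10 controls could be ordinary variation.

Try these in order:

- While making solutions, check switching with dye. Clicking valves don't prove the stream reaches the nose. If it arrives late or falls short, flush the lines and check reservoir levels and pinched tubing.
- Check the recipe, pH and osmolarity, prime with the fresh solutions, and alternate five controls with five mutants. Make sure each nose sits in the flow.
- Match last week's illumination, and give each worm the same minute or two of blue light beforehand, since ASH responds to the light itself.
- Finish each worm with 1 M glycerol. A response to glycerol alone points to the salt solution or a salt-specific defect, while failure with both suggests positioning, health or a broader defect.

If both genotypes recover, carry on collecting. If only the mutants stay low, try a different well-fed, uncrowded plate, then spend the remaining time on a higher salt concentration to see whether they're near threshold.

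Save some of yesterday's buffer for comparison, and keep today's nonresponders in your records. You'll need another day's worms to tell which session was unusual.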